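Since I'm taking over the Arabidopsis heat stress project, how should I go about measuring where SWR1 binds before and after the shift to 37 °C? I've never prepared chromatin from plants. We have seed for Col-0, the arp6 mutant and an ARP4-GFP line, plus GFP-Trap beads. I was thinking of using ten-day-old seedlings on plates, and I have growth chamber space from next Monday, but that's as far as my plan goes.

I would do crosslinked ChIP on a tagged SWR1-specific subunit, so request an ARP6 or PIE1 line now, ideally GFP-tagged and shown to complement its mutant. ARP4 also belongs to INO80, NuA4 and SWI/SNF complexes, so its peaks cannot be assigned to SWR1. Making your own line in arp6 would take about six months. Meanwhile, ARP4-GFP is good material for learning the method.

Sterilise and stratify seed two or three days before Monday, then grow it on half-strength MS at 22 °C. Allow 1 to 2 g of ten-day-old seedlings per sample and three independent sowings, with Col-0 as the untagged control at both temperatures. Start with 0, 15 and 60 minutes at 37 °C, harvested at the same time of day. Float sealed plates in a water bath, since agar warms slowly in air, and confirm HSP70 induction by RT-qPCR.

Immediately vacuum infiltrate with 1% formaldehyde for 10 to 15 minutes, until the seedlings look translucent. Quench with 125 mM glycine, rinse, blot thoroughly and freeze. Grind finely in liquid nitrogen, filter through Miracloth, and wash the nuclei in sucrose buffer with Triton until the pellet is pale. Sonicate to 200 to 500 bp, keep 5% as input, and incubate with 25 µl GFP-Trap for two hours to overnight. Wash, reverse crosslinks at 65 °C overnight and column purify.

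Before sequencing, test by qPCR at FLC and the start of HSP70 against a silent transposon. If enrichment is weak, add a 1.5 mM EGS fixation before formaldehyde, which helps capture remodellers. Keep the heated Col-0 control for sequencing, because highly transcribed heat shock genes can give false peaks.

If you cannot get a specific line, do H2A.Z ChIP, normalised to H3, in Col-0 and arp6. That measures SWR1-dependent deposition rather than binding, but works with the seed you have. Crossing ARP4-GFP into arp6 could later identify ARP6-dependent peaks, though that evidence is also indirect.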